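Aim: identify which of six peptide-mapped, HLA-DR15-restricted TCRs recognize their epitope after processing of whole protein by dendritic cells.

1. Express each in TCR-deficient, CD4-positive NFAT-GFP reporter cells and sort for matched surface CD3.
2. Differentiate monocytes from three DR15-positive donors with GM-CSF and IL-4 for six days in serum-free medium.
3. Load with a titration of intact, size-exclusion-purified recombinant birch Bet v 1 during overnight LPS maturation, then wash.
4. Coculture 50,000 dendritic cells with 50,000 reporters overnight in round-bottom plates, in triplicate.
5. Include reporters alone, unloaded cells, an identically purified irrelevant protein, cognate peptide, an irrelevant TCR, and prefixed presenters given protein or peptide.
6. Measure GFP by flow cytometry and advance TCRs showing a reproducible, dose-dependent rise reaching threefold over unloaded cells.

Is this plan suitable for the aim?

A reporter response demonstrates processing only if the epitope reached HLA-DR15 through the dendritic cell's handling of whole protein. The most direct alternative is that fragments in the Bet v 1 preparation load onto surface molecules. Size exclusion should remove most such fragments, and serum-free culture limits cleavage by serum proteases. Prefixed presenters test what remains, since they should present supplied peptide but fail to present intact protein. Their peptide response also shows whether fixation has damaged the presenting molecules.

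Bet v 1 binds hydrophobic ligands, and a recombinant preparation may carry bacterial products that alter dendritic cells. However, LPS maturation is already deliberate, and NFAT reporters respond mainly to receptor-driven calcium signals. The identically purified protein and irrelevant TCR further cover nonspecific stimulation. LPS eventually reduces antigen uptake, but the protein is present as maturation begins, when uptake and class II loading are efficient. Washing then limits the reporters' exposure to both reagents.

The donor cells carry other HLA molecules that could stimulate an individual TCR, but unloaded cells would reveal that response. Cognate peptide confirms that each donor supplies a suitable DR15 molecule and that each receptor works. Sorting with an antibody to CD3 could transiently activate the reporters, although any remaining GFP would be evident in reporters cultured alone. Dendritic cell autofluorescence is also represented in the unloaded wells and can ordinarily be gated out. Finally, endosomal proteases may destroy an epitope or release too little for a weak receptor. A peptide-positive, protein-negative result would then be a relevant finding under these conditions, because that is the distinction the experiment is meant to draw.

The plan is suitable and should go ahead as written. The plausible artefacts are either unlikely or visible in the existing controls, so there is good reason for confidence that the advanced TCRs will recognize processed Bet v 1, with little risk of selecting receptors that respond only to supplied peptide.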